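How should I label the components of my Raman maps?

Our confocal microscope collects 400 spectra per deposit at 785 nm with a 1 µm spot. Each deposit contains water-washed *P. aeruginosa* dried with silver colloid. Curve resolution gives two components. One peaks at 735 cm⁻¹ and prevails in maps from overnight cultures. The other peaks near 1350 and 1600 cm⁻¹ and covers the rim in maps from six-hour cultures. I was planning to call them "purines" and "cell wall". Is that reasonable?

The first label is plausible, but the second component could well be pyocyanin. Even with a tiny spot, you are measuring whatever reached the silver as the drop dried, and drying seems to spill the cells' contents. A secreted pigment can therefore appear after thorough washing. It may prevail around late exponential phase and fade from the spectra later, even as the flask turns greener.

Map pyocyanin and nucleobase standards on the same colloid, then compare each entire component with them. Average many rim positions per deposit, since single pixels are unrepresentative.

Repeat with 3, 6 and 24 hour harvests from a fixed inoculum, each adjusted to OD 0.3, using triplicates on three days. Include bare colloid, sterile broth, filtered last wash and the liquid spun off a cell and colloid mixture that has not dried. A pyocyanin match confined to dried cells supports release during drying.

Call it "pyocyanin-like" until then. The intracellular source has not been shown directly, and your strain may keep a different schedule.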